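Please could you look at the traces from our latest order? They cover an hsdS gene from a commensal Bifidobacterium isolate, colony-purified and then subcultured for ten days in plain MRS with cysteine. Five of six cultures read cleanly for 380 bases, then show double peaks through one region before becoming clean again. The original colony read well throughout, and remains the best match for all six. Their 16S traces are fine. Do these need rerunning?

I wouldn't rerun them. I can't see the traces here, but your description best fits a real mixture of hsdS alleles that arose during subculture. In many type I restriction-modification loci, segments encoding the target recognition domains swap by inversion or recombination with a nearby partial hsdS copy. The read is then clean through shared sequence, doubled through the exchanged segment, and clean again where the alleles match.

A poor reaction would rarely affect the same internal stretch in five samples, and a simple insertion or deletion would leave the rest of the read out of register. Your alternative segments are therefore probably the same length. The clean founder and 16S reads argue against contamination, although 16S wouldn't exclude another strain of the same species. The sixth culture may also contain variants, since Sanger tends to miss minorities below about 15 to 20%.

The quickest check costs nothing. Align the five traces and see whether the same second bases occur at the same positions. Then subtract the original colony's sequence from the mixed calls and search the remainder against your isolate's genome, or a close relative's. A match to a neighboring hsdS segment, especially with flanking repeats and a recombinase gene nearby, would strongly support switching.

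To confirm it, streak one mixed culture and sequence eight to twelve colonies with minimal further growth. Most should give clean reads of one allele or another. If they stay mixed, switching may be rapid, and long-read sequencing across the whole locus will resolve the arrangements. Orientation-specific qPCR is better for following proportions over time, as peak heights are only a rough guide.

Meanwhile, freeze all six cultures and the earliest stock you have. Different hsdS alleles can change methylation, and with it transformation efficiency and sometimes gene expression, so start future experiments from that stock and keep passages few.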